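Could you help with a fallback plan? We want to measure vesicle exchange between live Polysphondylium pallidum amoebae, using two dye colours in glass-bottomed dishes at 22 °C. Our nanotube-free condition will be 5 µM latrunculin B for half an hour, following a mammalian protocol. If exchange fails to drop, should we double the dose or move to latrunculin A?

Both fallbacks keep the assumption that you imported with the protocol: that dismantling one scaffold removes whatever it normally supports. Another organism may have a second means of support, and then hitting the first harder can achieve nothing.

Your relative Dictyostelium gives grounds for concern. There, 10 µM latrunculin B multiplies nanotubes about 25-fold, perhaps with microtubules sustaining them, and tubes form in 5 µM latrunculin A as well. I can't say that Polysphondylium does this. If it does, your control would retain the route, and you might wrongly decide that vesicles travel some other way.

I would try 50 µM cytochalasin D next, since in Dictyostelium it leaves no detectable tubes even when latrunculin B is included. Test that in your species with four DMSO-matched dishes: vehicle, cytochalasin D, 10 µM latrunculin B, and the pair. After 20–60 minutes, collect live z-stacks with the drugs still present, and count connections above the glass in about 1,000 cells per condition. You need to see tubes in at least one condition to trust their absence in another. Adopt cytochalasin if it clears them, and adjust its dose or timing if some remain.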